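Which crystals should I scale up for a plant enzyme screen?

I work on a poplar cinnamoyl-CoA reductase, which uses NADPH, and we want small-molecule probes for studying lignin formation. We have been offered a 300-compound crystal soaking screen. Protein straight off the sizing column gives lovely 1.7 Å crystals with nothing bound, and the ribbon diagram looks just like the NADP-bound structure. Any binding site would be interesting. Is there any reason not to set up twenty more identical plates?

Yes, there is. I would set up those plates with saturating NADP+ in the protein.

Your data will probably go through PanDDA, which asks where each crystal differs from the crowd. It cannot tell you whether a difference is a fragment or a wandering loop. With the cofactor missing, the loops around its site may vary from crystal to crystal, and you can end up with an event list that is mostly junk. A ribbon diagram hides this, and sharp diffraction can come from the well-ordered remainder.

First, open the maps for both structures at the cofactor site. Look for chain breaks, feeble density and high B-factors. If the cofactor tidies things up, or you are unsure, go holo.

Try 5 mM NADP+ in the stock, optionally with 15–30 minutes on ice. Check the amount using occupancy = L/(L + Kd), where L is free cofactor in the drop. You want more than 95%. For example, if dilution leaves 2 mM free and your Kd were 50 µM, you would have about 98%. Use the Kd for the form you actually add, and keep CoA esters and inhibitors out.

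Then soak a crystal with solvent alone and make sure the cofactor and loops stay put. Top up the soak with cofactor if they do not.

Next, put about 40 solvent-only crystals and a handful of fragment soaks through PanDDA. If the same loops keep lighting up, finish building the ground-state model, and change protein state if that fails. Do not skip this, because the advice has not been tested widely across enzymes.

In the full screen, look carefully at spare density beside good ligands, as it may be real protein movement.

You do give up one pocket, but probes binding there would probably hit other NADP enzymes too. I would stay apo only to target that pocket, or after a clean apo pilot.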